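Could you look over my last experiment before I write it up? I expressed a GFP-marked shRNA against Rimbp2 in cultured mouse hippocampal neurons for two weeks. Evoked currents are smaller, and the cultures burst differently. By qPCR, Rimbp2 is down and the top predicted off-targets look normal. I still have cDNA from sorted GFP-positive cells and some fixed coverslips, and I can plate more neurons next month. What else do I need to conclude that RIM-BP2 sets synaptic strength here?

You most need to measure the proteins RIM-BP2 works with. In fly motor neurons, silencing its counterpart Rbp can remove about half the unc-13 mRNA, deplete Unc-13A almost as much as a direct hairpin, and reduce cac and Rim. Sequence-based predictions would not flag such losses. The evidence is limited to one neuron class, so treat this as a possibility to test in mouse.

1. Make Unc13a, Rims1, Cacna1a and Cacna1b primary readouts beside Rimbp2. Losing any of them could shrink your currents. Add Cacna2d1 if there is room.

2. Because bursting changed, include potassium channel genes such as Kcna1 and Kcnb1 and their modulators. Add a sodium channel transcript to help reveal a general decline.

3. Check that GFP expression is comparable between groups, and check any other transgene separately.

4. Compare sorted cells with sister cultures carrying a non-targeting hairpin in the same vector at the same dose. Next month, run the panel on an Unc13a knockdown too. This benchmarks any loss and shows whether the effect runs both ways.

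5. For each gene, compute E^(control Ct − knockdown Ct), where E is the amplification factor per cycle. Divide by the geometric mean of that quantity for at least two stable references. Use variation between independent cultures to plan enough replicates to resolve a 30–50% decrease. Avoid fixed knockdown cutoffs, since partial mRNA loss can accompany a severe release defect.

6. Describe a partner as preserved only if its confidence interval rules out a meaningful reduction. Follow up decreases on your coverslips, summing partner signal within each Bassoon-marked active zone.

7. If a partner drops, report a combined perturbation. Use a non-overlapping shRNA to distinguish biological coupling from off-target silencing. Then restore the partner and record again to learn how much of the weakening it explains.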